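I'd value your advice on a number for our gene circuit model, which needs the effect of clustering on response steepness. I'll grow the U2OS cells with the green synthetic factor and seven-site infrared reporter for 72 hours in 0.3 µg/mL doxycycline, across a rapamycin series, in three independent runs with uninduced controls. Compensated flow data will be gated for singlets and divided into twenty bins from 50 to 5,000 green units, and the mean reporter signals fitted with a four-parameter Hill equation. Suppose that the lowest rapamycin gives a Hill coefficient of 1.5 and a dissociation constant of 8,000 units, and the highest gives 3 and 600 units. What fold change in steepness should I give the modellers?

Let's sketch both curves and mark where our data stop. At high rapamycin we span the whole transition. At low rapamycin, 5,000 units takes us only to about a third of the fitted maximum, so truncation affects the two fits unequally and won't cancel.

Could it turn a true coefficient of 3 into 1.5? Below the midpoint, the baseline-subtracted signal rises roughly as concentration to the power of the Hill coefficient. Doubling the factor gives nearly eightfold more signal in one case and under threefold in the other. Our bins should distinguish those easily. The missing plateau mainly leaves the maximum and dissociation constant trading off against each other, with much less effect on the exponent.

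We should also ask whether a green unit means the same in both conditions. Clustering redistributes the fluorophore, but integrated flow signal should largely be preserved, and any constant brightness change shifts the midpoint without altering the exponent. Additive autofluorescence matters more for the curve centred at 600, but tens of units would shift its coefficient by only roughly 10%.

We can give the modellers about a twofold increase in steepness, from 1.5 to 3, as effective Hill coefficients. We should flag the 8,000-unit constant as extrapolated.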